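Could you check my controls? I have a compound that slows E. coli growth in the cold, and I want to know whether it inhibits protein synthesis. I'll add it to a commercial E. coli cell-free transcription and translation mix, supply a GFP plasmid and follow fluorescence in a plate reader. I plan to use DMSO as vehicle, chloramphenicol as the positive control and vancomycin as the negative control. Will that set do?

Yes, it will. Vancomycin becomes a troublesome control when you treat living bacteria and inspect their ribosomes on sucrose gradients. In E. coli growing in LB at 15°C, about one untreated doubling with the drug produces a particle near 40S, where real 50S precursors also run. That is known for only one condition, and the cause is unresolved.

Your reaction contains no cells or walls for vancomycin to act on, and you are measuring reporter synthesis, which it leaves intact. You can run the assay in the usual way.

1. Prepare one master mix according to the supplier's instructions, and divide it among replicate wells.

2. Add a dilution series of your compound. Set up DMSO, chloramphenicol and vancomycin wells on the same plate, keeping the final solvent concentration equal throughout.

3. Include wells without plasmid to measure background. Check also whether your compound fluoresces or dims GFP that has already been made.

4. Start the reactions together and record fluorescence at the supplier's recommended temperature.

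5. Subtract the background, then divide each treated signal by the DMSO signal at the same time, while that signal is still rising steadily.

6. Confirm that chloramphenicol suppresses the signal and that vancomycin stays close to DMSO. Then plot relative output against your compound's concentration.

A dose-dependent fall, with optical interference excluded, means that the compound inhibits reporter production. Because the reaction couples transcription to translation, either step could be responsible. An unchanged signal means that the compound spares cell-free synthesis at the concentrations tested, although that alone won't explain why it slows growth.

Keep vancomycin as your negative control and go ahead with the plate.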